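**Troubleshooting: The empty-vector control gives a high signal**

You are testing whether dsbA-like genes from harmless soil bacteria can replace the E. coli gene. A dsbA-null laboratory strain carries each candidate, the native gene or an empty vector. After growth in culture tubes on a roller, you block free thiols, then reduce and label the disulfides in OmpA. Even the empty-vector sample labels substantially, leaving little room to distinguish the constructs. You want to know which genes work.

Most people first remake the blocking reagent and standardize aeration. Incomplete blocking is worth excluding, but neither change removes disulfides that formed during growth. In aerated cells, OmpA oxidizes within minutes without DsbA, so an inactive construct can appear to work.

Regrow every strain, including both controls, in 15 mL screw-cap tubes filled to the top and tightly closed. Keep a duplicate set on the roller. Use a small inoculum so that most OmpA is made once oxygen is scarce, and monitor separate tubes. While cells are still growing, open each harvest tube and immediately bring a sample to 10% TCA on ice. Compare label per unit OmpA against the controls from the same oxygen condition.

This application is an extrapolation, so try the controls first. The empty-vector signal should drop sharply while the native gene keeps OmpA oxidized. If it stays high, look for air bubbles, oxidants in the medium or slow quenching. Sealing also changes metabolism, so use pulse-chase analysis if you need oxidation rates in air.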